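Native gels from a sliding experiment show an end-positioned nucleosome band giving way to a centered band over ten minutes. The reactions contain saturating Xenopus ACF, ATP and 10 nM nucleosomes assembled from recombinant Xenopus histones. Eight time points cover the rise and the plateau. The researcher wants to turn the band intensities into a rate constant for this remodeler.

Sliding arises from contacts between enzyme and nucleosome, so a rate can mislead when the histones come from a species distant from the enzyme's. Here both are from Xenopus, and the ordinary derivation applies.

With enzyme saturating, suppose each movable nucleosome shifts with constant probability k per unit time. The remodeled fraction y then approaches its plateau p according to dy/dt = k(p − y). Integrating from the starting fraction y0 gives y = p + (y0 − p)exp(−kt). Divide shifted intensity by total nucleosome intensity in each lane, fit this curve and report k.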